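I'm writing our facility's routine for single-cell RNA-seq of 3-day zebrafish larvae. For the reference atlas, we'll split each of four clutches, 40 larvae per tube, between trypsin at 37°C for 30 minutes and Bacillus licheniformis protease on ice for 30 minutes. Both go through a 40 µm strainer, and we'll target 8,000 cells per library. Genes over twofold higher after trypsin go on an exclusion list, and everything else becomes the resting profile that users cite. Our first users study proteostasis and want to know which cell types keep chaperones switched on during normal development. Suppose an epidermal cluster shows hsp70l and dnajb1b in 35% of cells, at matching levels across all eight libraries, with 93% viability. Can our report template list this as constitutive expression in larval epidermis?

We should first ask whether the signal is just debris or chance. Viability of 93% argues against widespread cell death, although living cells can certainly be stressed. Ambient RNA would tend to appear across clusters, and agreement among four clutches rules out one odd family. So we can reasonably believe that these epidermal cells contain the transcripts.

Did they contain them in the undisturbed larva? None of our eight libraries samples one, so let's compare what each answer predicts. If the epidermis keeps these chaperones on normally, we could see matching levels after both digestions. If being taken apart switches them on at either temperature, we could also see matching levels. The match separates those explanations only if cells digested on ice cannot respond, and we haven't tested that.

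General principles tell us that cold slows transcription, but not whether the remainder matters. The experimental evidence, though limited, suggests that it does: larvae digested on ice for half an hour still make new heat shock transcripts. That doesn't prove our signal is an artifact, but hsp70l and dnajb1b are just the kind of gene affected, and our exclusion list would let a shared response through.

The two explanations do predict different things in an animal that was never digested. We'll therefore run in situ hybridization for both genes on siblings fixed straight from their rearing dish, with heat-shocked larvae to show that the probes work. Unless the undisturbed epidermis shows the signal, the template cannot call it constitutive. For now it will say "detected after both dissociation methods, origin unresolved."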